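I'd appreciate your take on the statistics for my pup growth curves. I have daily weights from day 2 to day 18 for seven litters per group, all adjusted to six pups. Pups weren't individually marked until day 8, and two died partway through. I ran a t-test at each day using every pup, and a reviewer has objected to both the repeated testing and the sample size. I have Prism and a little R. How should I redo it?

The reviewer is right on both counts. Littermates share a dam, so your sample size is seven litters per group. I'd analyze litter means, which also gets around the unmarked pups.

1. Calculate each litter's mean pup weight for each day, using the pups alive that day.
2. In Prism, make a Grouped table with days as rows, groups as columns and one subcolumn per litter.
3. Run a two-way repeated-measures ANOVA with the Geisser-Greenhouse correction, or the mixed-effects option if any litter means are missing. Log-transform first if the spread grows with weight.
4. Report the group-by-day interaction, which tests whether the curves differ in shape, alongside the group effect. Drop the daily t-tests, and give the difference in day 2 to 18 gain with its 95% confidence interval.
5. State which groups lost pups and when, then repeat the analysis without the affected litters, since losing a runt raises the mean.

A simpler, equally defensible alternative is one Welch's t-test on each litter's gain. You'd only need R for extras such as modeling curve shape or adjusting for dam parity.

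Plot individual litters faintly behind the group means, and tell the reviewer that litter is now the experimental unit. If significance disappears, the confidence interval shows how large an effect remains plausible.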